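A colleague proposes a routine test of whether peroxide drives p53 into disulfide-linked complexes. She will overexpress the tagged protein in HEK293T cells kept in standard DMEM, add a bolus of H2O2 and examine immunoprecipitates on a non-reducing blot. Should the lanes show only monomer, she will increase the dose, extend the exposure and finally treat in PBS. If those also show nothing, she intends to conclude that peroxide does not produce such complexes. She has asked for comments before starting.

The plan needs a different culture medium. Standard DMEM contains 4.5 g/L glucose, and in cells grown that way an H2O2 bolus produces no clear complexes of overexpressed p53. None of her three fallbacks brings them out, and scavenging of peroxide by the medium is not the cause. She would collect a series of consistent negatives and draw the wrong conclusion, because after low-glucose culture the same treatment gives about as much complex as diamide. Glucose may supply the NADPH that lets cells remove disulfides as they form, or low glucose may stress cells and promote oxidation. Either way, she should plan for the dependence from the outset.

She should begin by culturing the cells in low-glucose DMEM, normally 1 g/L, before any peroxide is added. How long they need is not established, so the first run should include both overnight and several days.

For each period, she needs an untreated dish, an H2O2 dish and a diamide dish, all in that medium. Diamide is the positive control. She should harvest at about 15 minutes, when its p53 complexes peak, since they have largely resolved within an hour.

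At harvest, she can block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and immunoprecipitate p53. Each sample should then be run both with and without reductant.

The bands of interest lie above the monomer and disappear on reduction. She should credit them to the added peroxide only where they are stronger than in the untreated low-glucose cells.

My recommendation is to delete the three fallbacks, order the low-glucose DMEM and proceed with whichever adaptation period gives clearer induction, stating the glucose concentration wherever she presents the result.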